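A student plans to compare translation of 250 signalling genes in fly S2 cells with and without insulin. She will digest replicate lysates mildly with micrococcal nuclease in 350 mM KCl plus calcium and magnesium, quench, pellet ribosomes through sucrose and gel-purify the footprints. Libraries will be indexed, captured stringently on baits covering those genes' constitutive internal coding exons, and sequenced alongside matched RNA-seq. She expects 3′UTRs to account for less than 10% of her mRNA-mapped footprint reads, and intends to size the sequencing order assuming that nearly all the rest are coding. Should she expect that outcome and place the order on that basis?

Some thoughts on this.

The first concern is what the digestion does besides trimming ribosomes. Micrococcal nuclease prefers A and U, and a mild digest can leave structured or protein-bound RNA intact. Some of that material can pellet with ribosomes and run at footprint size. The 350 mM KCl should strip many loosely bound proteins, but it also affects nuclease activity and ribosome stability, so it cannot guarantee a purely coding population. For an unselected library, a substantial 3′UTR share would be a reasonable worry.

However, these libraries are selected before sequencing. The baits cover constitutive internal coding exons, and a fragment of about 30 nucleotides from a 3′UTR has essentially nothing to pair with. Long RNA-seq inserts can carry flanking sequence through capture, but footprints are too short to do much of that. Even an abundant UTR population in the pellet should therefore be heavily depleted.

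The adapters could offer a way back in, since their shared sequences let unwanted molecules anneal to captured ones. Standard blocking oligonucleotides and stringent washing make that a small contribution. Stringency will also disfavour short, AU-rich footprints, but this mainly costs yield and should affect both treatments similarly. Residual ribosomal RNA consumes some raw reads, as usual, without entering the mRNA-mapped fraction she is predicting.

She can therefore expect, with high confidence, that 3′UTRs will make up less than 10% of mRNA-mapped footprint reads and that nearly all the rest will be coding. She should place the order on that basis, with the ordinary allowance for unmapped and duplicate reads.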